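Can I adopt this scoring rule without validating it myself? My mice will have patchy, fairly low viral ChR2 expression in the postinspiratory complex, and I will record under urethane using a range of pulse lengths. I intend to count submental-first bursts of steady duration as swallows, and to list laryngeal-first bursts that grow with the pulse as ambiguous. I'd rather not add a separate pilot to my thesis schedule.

Yes. This is the preparation the rule applies to, and you do not need a separate pilot. It guards against a real problem, since such mice can activate both muscle groups in reverse order, and counting every paired burst can inflate swallow probability.

The necessary measurements come from your ordinary sessions. Subtract submental peak time from laryngeal peak time for each event, and plot duration against pulse length over 40 to 200 ms. Swallows have positive lags and outlast the shortest pulses, while the lookalike has negative lags and keeps lengthening. Include the routine reference of 0.1 cc of water in the mouth, although some affected mice won't swallow it. Compare the order of the peaks with that reference, because light-evoked swallows run about a third shorter and may be smaller.

In your thesis, describe insufficient or mostly one-sided recruitment as the probable cause, since scoring cannot establish why reversal happens. You don't have to settle that to count swallows, so go ahead with your rule and report both categories for each mouse.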